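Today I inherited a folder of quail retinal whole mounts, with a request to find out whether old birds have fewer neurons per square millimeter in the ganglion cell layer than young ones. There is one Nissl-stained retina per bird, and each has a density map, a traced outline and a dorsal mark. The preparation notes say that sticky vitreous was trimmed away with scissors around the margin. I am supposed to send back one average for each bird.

A quick average over each outline would make the most heavily trimmed birds look richest in neurons. The scissors take sparse marginal retina, leaving the crowded center to dominate. If old tissue needed more trimming, I could miss a decline. Summing cells will not rescue me, because trimming lowers the sum.

So I need the territory that every bird still has. I will take the center of the optic nerve head as my origin and dorsal as zero degrees. The relief cuts fall in different places, so I will close them first: split each map into narrow rings, order the pixels by angle, remove the cut gaps and center each ring as a row. Folds and holes remain blanks. Then I will overlay young and old together, keep positions present in all, and average each map over those.

I will send both sets of averages, noting that the restricted ones leave the far periphery untested. I should also compare areas by age and examine the margins, since a small mount might simply have shrunk.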